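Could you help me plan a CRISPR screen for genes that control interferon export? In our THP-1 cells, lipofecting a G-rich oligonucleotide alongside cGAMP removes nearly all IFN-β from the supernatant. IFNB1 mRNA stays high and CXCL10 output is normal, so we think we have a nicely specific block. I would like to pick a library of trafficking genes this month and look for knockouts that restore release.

Hold the library order, because the interferon may never be made. CXCL10 can escape a global translational shutdown, so it doesn't establish specificity. Eight hours after transfection, profile polysomes on 10–50% sucrose gradients against a control with thymines replacing the terminal guanines, and measure viability. Spike four fractions equally with foreign RNA before extraction and RT-qPCR. For each transcript, divide each fraction's 2^(Ct_spike − Ct_target) by the sum across fractions. If polysomes collapse and IFNB1 shifts lighter while CXCL10 shifts heavier, a trafficking screen would target the wrong step.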